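Three scans at an intensity of 100 is what a common mass spectrometry filter demands of an ion. On some instruments, main ions pass while their faint companions vanish, leaving software unable to infer the compounds' masses.

Similarly, mobile DNA elements called SVAs sometimes carry adjacent sequence to new sites. Searches requiring a long, uniquely matching segment miss real ones that are short or duplicated. In both cases, the missing evidence lies among the rejects.

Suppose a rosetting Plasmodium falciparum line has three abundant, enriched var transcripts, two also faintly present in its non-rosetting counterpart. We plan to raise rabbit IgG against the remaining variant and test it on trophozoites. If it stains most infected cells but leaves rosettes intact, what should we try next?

Exclusivity is our filter, and the two shared transcripts are its rejects. Repeating the immunisation could waste months on the wrong protein. Even a unique variant that stains almost every mature infected cell can be a passenger, probably displayed beside the adhesin, although few lines are known to behave this way. Unlike the software searches, this needs new experiments as well as a looser rule.

1. Make NTS-DBLα domains from all three variants in parallel.
2. Test erythrocyte binding at 100 µg/ml, with known rosetting and non-rosetting domains as controls.
3. Compare IgG against each for rosette disruption at 0.1–100 µg/ml, alongside irrelevant IgG.
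4. Treat failure in both assays as indicating a passenger, and assign the adhesin where staining, binding and disruption agree.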